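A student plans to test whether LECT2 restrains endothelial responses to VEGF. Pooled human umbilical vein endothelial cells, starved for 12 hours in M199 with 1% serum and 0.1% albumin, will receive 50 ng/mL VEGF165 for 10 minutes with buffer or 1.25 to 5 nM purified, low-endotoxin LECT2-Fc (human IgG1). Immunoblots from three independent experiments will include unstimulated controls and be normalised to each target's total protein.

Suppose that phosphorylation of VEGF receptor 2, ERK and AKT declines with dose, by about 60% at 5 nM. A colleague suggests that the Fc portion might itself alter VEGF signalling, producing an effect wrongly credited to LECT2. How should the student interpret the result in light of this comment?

Let's follow one endothelial cell through the experiment. For 12 hours we keep it in 1% serum with albumin, so its background signalling subsides. It may be somewhat stressed, but every arm shares that history, and the unstimulated and VEGF-only lanes show us whether it still responds. Then it meets roughly 1.3 nM VEGF dimer. Its receptors phosphorylate within minutes, ERK and AKT follow, and we lyse at ten minutes while the response is still strong.

What does it make of the Fc arriving alongside? At 5 nM, we have added only a few tenths of a microgram per millilitre, whereas endothelium normally lives in roughly 10 mg/mL IgG. Resting cultured umbilical vein cells have little or no classical Fc gamma receptor, and a soluble fusion is a poor trigger compared with an immune complex. The cell does have FcRn, but that binds Fc in acidic endosomes and recycles it. Fc also has no recognised affinity for VEGF. To explain our result, this trace of Fc would have to remove over half of the receptor's phosphorylation within minutes, and we have no plausible route for that.

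The tag could matter in a smaller way, because it presents LECT2 to the cell in pairs. That may strengthen binding, so native LECT2 could need a different concentration. The activity would still come from the LECT2 portion.

We should therefore read the result as dose-dependent inhibition of VEGF signalling by LECT2, supplied as an Fc fusion, reaching about 60% at 5 nM and acting at or upstream of VEGF receptor 2 phosphorylation. An equimolar human IgG1 Fc lane is a cheap way to close the question, and we expect it to look like VEGF plus buffer. The colleague's comment gives us no good reason to withhold that interpretation.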